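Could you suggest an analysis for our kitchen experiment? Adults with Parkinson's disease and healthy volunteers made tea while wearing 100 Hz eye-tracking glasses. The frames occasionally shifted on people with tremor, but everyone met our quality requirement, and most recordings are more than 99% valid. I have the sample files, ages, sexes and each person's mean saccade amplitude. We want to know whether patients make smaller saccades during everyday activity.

The natural first fit is `amplitude ~ group + age + sex`, but slipping glasses could mimic your effect. Brief gaps cut or remove long saccades especially, so even slight unequal loss matters. Calculate each person's percentage of invalid samples, compare groups, and refit with that percentage as a continuous covariate. Include it even if tremor causes the gaps, since that route is measurement error. Report both group estimates and the loss slope with confidence intervals. Provided the groups overlap in loss, a surviving difference is robust to it. Otherwise, disease and tracking quality remain inseparable.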